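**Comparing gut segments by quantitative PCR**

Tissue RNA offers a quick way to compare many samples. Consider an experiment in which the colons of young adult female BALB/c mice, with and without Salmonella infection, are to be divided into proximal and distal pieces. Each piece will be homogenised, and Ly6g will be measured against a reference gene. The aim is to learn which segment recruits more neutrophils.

A homogenate pools transcripts from every cell in the sample. In these mice, the colonocytes of the distal segment contain abundant Ly6g RNA whether or not the animal is infected. A high distal reading therefore does not establish recruitment, and a cut made nearer the rectum can pass for greater inflammation. Normalising to a reference gene corrects for RNA input but leaves the epithelial contribution in place.

The assay needs independent neutrophil markers. Csf3r and Cxcr2 identify neutrophils in single-cell data from this tissue, which makes them the natural targets for PCR. For each gene, subtract the reference Ct from the target Ct to obtain ΔCt. Subtract the mean ΔCt of the same segment in uninfected mice to obtain ΔΔCt. With efficient primers, the fold change is 2^(−ΔΔCt).

Bulk RNA does not give cell numbers, so reserve an adjacent piece for frozen sections. Screen the segments with Csf3r and Cxcr2, and base the final comparison on counts of cells positive for neutrophil elastase, each set against its matching uninfected segment.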